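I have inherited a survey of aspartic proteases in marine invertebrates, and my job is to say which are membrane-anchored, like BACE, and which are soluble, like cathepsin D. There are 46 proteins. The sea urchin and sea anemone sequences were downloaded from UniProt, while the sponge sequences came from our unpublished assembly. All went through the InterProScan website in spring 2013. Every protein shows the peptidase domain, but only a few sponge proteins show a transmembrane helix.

What stands out is that every helix belongs to a sequence UniProt had never seen. Around 2013, the website could silently omit transmembrane predictions for exact UniProt matches, probably because it returned stored results that excluded licensed predictors. Domains still appeared normally. I will therefore mark the urchin and anemone negatives "undetermined", along with any sponge negative that turns out to match an entry.

My main task is to run TMHMM and SignalP directly on all 46 original sequences. The domain calls can stay. If I had only InterProScan, I would force a fresh calculation by disabling its lookup, or by making one recorded, conservative substitution in a working copy, away from termini, hydrophobic stretches and catalytic motifs.

Then I will check the ends against homologs and transcripts. Anchored BACE-like enzymes run roughly 100 residues longer than soluble cathepsins, so a short BACE relative may be truncated. A helix after the peptidase domain supports anchoring, whereas an N-terminal one may be a signal peptide. Only complete, retested proteins without an anchor become "predicted soluble".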